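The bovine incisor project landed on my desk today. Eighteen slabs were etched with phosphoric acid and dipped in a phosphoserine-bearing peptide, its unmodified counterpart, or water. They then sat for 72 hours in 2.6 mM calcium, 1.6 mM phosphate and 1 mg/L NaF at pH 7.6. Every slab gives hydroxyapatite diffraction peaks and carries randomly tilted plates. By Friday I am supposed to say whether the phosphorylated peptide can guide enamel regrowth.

Even the water-dipped slabs are covered, which makes me suspect the bath. At this supersaturation, mineral probably forms spontaneously and piles up on anything, fluoride or no fluoride. The peaks settle nothing, since jumbled apatite gives them too.

Friday's answer will be that the peptide still needs a fair test. I'll put fresh slabs from all three treatments in artificial saliva, renewed daily for about six days, so that slower deposition gives the surface a chance to steer growth. Aligned rods in cross-section, beside nearly bare controls, would show that the peptide works.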